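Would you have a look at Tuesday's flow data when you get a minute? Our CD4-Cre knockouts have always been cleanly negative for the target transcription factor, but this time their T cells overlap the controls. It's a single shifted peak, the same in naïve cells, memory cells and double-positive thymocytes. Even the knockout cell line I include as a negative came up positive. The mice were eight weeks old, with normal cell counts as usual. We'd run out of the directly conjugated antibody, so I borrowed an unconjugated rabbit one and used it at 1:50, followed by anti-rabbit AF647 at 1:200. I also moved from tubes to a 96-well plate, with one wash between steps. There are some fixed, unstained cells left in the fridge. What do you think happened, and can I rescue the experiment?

This is almost certainly background from the new staining, since even your knockout cell line is positive. The likely causes, in order, are:

1. The primary is too concentrated. Titrate from 1:100 to 1:1,600 and choose the best separation between control and knockout.
2. Washing is inadequate, because a well holds far less than a tube. Use three 200 µl washes in permeabilization buffer after each antibody.
3. The secondary is sticking. Try a highly cross-adsorbed one at 1:1,000 to 1:2,000, after Fc block and 5% serum from its host species.
4. The borrowed antibody cross-reacts or doesn't suit your fixation. Check that it's validated for intracellular flow.

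You can probably rescue the experiment with the fixed cells, ideally within the next few days. Reserve most of them, and run the titration on spare control and knockout cells, including unstained and secondary-only wells. A bright secondary-only well implicates the secondary, while a clean one points to the primary. Once the knockouts separate, stain the reserved samples.

If no dilution works, reorder your usual conjugate. Signal can fade in storage, so trust a negative only if the controls still stain. Should they fail, deletion PCR or a western on thymocytes from the next mice will confirm the knockout. Tuesday's surface marker data should still be usable.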